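How much does passing an easy test prove? Algae stored in darkness can keep a healthy fluorescence ratio when their photosynthetic electron transport is undetectable. The ratio describes the potential of whatever machinery still fluoresces, and never asks it to work under sustained light.

Likewise, a bacterial gene with a variable repeat is scored as active if the repeat preserves the reading frame. Yet one extra amino acid can abolish detectable enzyme activity, for unknown reasons. Both tests confirm a prerequisite and leave the real task unexamined.

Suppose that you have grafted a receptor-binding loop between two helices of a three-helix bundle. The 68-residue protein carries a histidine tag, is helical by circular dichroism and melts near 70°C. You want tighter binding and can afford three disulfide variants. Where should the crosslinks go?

Here, too, the available evidence concerns only a prerequisite. Such evidence flatters, because it stays normal when a harder requirement fails.

| Case | Reassuring sign | Untested requirement |
|---|---|---|
| Algae | Fluorescence ratio | Electron flow |
| Gene | Intact frame | Catalysis |
| Bundle | Stable helices | Correctly positioned loop |

You may therefore overrate the scaffold and spend every variant beside the loop, missing the best one.

The analogies cannot locate that variant. It is a particular fact about these bundles that a scaffold-only disulfide far from the motif can improve affinity more than tenfold and beat nearby ones, probably by realigning stiff helices. The evidence is too thin to say that it usually wins.

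Search the whole bundle for interhelical pairs with Cβ separations of 3.5–4.5 Å and χ3 near ±90°, sparing receptor contacts. Choose one joining the far ends of the loop-bearing helices, one near the graft junctions, and one tying the loop to the third helix. Measure all three beside the parent, and select by affinity and off-rate.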